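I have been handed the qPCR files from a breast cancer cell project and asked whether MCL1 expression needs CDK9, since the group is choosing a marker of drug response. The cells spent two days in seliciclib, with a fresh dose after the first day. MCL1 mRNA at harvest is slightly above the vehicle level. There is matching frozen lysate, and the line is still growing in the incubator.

Writing "MCL1 does not need CDK9" could miss an early fall followed by a rebound. Redosing is no guarantee of inhibition, as zebrafish can regain polymerase II Ser2 phosphorylation in daily flavopiridol. Blotting my frozen lysate won't settle it either, because MCL1 can recover within a day while phosphorylation stays low.

I need new treated and vehicle cultures, sampled at 2, 4, 24 and 48 hours for both MCL1 and phospho-Ser2 over total polymerase. I'll take the direction from the first clearly inhibited sample. For now, these files show only a response to prolonged treatment.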